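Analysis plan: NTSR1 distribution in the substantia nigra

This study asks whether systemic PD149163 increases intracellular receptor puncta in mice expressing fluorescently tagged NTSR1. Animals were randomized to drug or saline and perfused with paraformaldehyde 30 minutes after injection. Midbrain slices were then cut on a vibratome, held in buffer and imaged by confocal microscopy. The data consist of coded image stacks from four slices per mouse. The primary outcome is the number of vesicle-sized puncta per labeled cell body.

We will compare the drug and saline groups directly, taking saline counts as the reference level. An analyst blind to treatment will apply one set of size and intensity criteria to all stacks. Counts will be averaged within each mouse, and we will report the difference between group means with a Welch 95% confidence interval.

We considered whether tissue preparation could have raised the reference counts. This is a concern when living brain is sliced, because cutting probably releases neurotensin that draws receptors inside and narrows the apparent drug effect. Such slices are best held in 1 μM SR48692, a reversible antagonist, until imaging. Here the brains were fixed before they reached the vibratome, so receptors could not traffic during cutting or storage. No antagonist incubation or related adjustment is required.

Puncta in saline animals will accordingly be read as the distribution present at fixation, and high counts alone will not justify exclusion. Slices will be excluded only for poor fixation, physical damage or inadequate signal, with those decisions made before unblinding.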